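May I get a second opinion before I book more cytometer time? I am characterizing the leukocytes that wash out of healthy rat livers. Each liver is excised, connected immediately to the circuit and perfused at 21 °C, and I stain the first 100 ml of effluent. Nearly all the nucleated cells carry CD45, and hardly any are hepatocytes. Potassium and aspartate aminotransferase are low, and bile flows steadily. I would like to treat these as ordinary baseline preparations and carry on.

Your livers go straight onto the circuit without cold storage, so you can take the scarcity of hepatocytes at face value.

A low hepatocyte share in the first effluent misleads when an organ has suffered prolonged cold ischemia. Such a liver yields its intact hepatocytes later and can initially look nearly healthy, which is why grading it requires the perfusate accumulated over the whole recirculation. Yours have had no storage period in which to develop that injury. Fresh livers shed mostly leukocytes, with hepatocytes well below one percent both initially and after recirculation. Your chemistry and bile flow fit that picture.

Keep using the first 100 ml, with the same pressure limits for each organ. Concentrate the cells at 200 g and stain them within an hour. Gate whole nucleated cells, identify the CD45-positive population, and report its subsets as both percentages and absolute counts. Describe them as the cells in the initial washout of fresh livers, and book the cytometer as planned.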